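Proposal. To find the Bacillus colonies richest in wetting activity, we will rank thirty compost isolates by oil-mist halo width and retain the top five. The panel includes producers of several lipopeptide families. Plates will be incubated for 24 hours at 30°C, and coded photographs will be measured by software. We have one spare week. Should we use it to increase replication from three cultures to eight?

Review. Subjective reading of halo edges would be the usual objection, but automated measurement of coded images answers it.

Your replication question assumes that the score tracks only the property you want. If another trait also pushes it up, repetition just makes the biased order more precise. In reward-reversal tasks, habitual choices of an old favourite get counted as exploration, and recruiting more participants doesn't separate the two.

Here, a lipopeptide's mobility could masquerade as activity, and you might discard excellent isolates whose products barely migrate.

In staphylococci, a smaller halo can accompany the strongest colony extract, apparently because poorly soluble peptides stay nearby. I can only suspect this in Bacillus, so keep three cultures and spend the week checking all thirty by drop spreading. Vortex each unsprayed colony for 10 seconds in 500 µL of water, then measure a 20 µL drop on Parafilm at one minute, including water and 1% SDS. Plot diameter against halo width. If they disagree, retest the discordant isolates and select your five on the drops.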